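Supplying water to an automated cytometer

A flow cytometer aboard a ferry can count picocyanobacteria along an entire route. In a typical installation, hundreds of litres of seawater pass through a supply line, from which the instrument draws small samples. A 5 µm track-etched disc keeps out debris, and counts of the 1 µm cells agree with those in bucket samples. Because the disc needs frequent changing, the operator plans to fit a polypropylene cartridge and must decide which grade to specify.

A 20 µm cartridge appears generous, yet it can lower counts by roughly 40%, which would be misread as a sparser population. Unlike the discrete holes of a disc, layers of fibres intercept cells much smaller than their rating. Pleating does little to prevent this. The first candidate should therefore be far coarser: 35 µm pleated polypropylene can transmit these cells about as well as the disc.

Selection rests on measurement. Pump diluted culture through the whole line at service flow, making replicate runs with each cartridge and with the disc. Calculate recovery as outlet concentration times outlet volume, divided by inlet concentration times inlet volume. Then divide cartridge recovery by disc recovery to cancel losses elsewhere in the plumbing. A quotient near one is acceptable, while a clear shortfall calls for a coarser grade.

Support for 35 µm is limited, and fouling may alter retention, so repeat the measurement over a full service volume of natural seawater. Confirm also that the instrument tolerates the larger particles now admitted.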